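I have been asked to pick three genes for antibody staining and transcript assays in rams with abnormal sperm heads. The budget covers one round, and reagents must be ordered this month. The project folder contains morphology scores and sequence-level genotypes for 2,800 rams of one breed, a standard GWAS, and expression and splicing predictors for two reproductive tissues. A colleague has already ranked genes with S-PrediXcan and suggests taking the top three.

That ranking inherits the additive coding of the GWAS. Sperm defects may appear only in homozygotes, and a recessive allele at 20% frequency would keep just a third of its chi-square signal. Our best target might be nowhere near the top.

Can I use recessive scores with dosage predictors? Yes, approximately. Carriers can show intermediate splicing and normal sperm, and both measurements still point to the same haplotype.

So before ordering, I will add mixed-model scans coded 1/0/0 and 0/0/1 for homozygote classes above 0.5%. I will keep whichever has the smaller P value per variant, negating 1/0/0 effects. Wherever this outperforms additive coding, the unthresholded recessive results go into both S-PrediXcan and coloc.abf, splicing included.

To earn reagents, a gene must pass Bonferroni correction and reach PP.H4 above 0.8 at a genome-wide significant peak that disappears on conditioning on the best shared variant. Calibration is unproven, so I will also look for off-peak inflation. If several genes share a peak, I will report them as unresolved.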